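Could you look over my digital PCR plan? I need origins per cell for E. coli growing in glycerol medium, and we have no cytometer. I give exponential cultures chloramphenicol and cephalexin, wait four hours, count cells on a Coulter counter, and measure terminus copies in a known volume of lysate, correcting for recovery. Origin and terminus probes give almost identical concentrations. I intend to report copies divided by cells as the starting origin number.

Switch to rifampicin (300 µg/ml), added together with cephalexin (36 µg/ml), for the number you report. Chloramphenicol shuts down translation quickly, yet origins go on firing for longer than they do in rifampicin. Each late round eventually adds termini, which your PCR faithfully counts. Agreement between your probes shows that forks finished, but cannot tell you when they started.

Here is how I would run it.

1. Divide one exponential culture between the rifampicin mixture and chloramphenicol (200 µg/ml) with the same cephalexin dose.
2. Allow about four hours. Confirm that cell counts stay constant, copy numbers plateau and the origin-to-terminus ratio approaches one.
3. Divide recovery-corrected terminus copies by cells in each flask, and take the rifampicin value as your origin estimate.
4. Use the ratio between flasks to check the chloramphenicol excess yourself, since not every laboratory finds the same effect.

Describe your existing values as chromosomes per cell after chloramphenicol runout. They are upper bounds on starting origins, perhaps a quarter too high, but that figure is too uncertain to correct them with.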